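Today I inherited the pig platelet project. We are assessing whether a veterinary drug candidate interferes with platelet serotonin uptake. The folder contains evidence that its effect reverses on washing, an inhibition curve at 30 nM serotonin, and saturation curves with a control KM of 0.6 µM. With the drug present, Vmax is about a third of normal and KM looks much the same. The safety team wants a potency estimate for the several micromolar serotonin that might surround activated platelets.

Most people would label this noncompetitive and send over the existing IC50. That could understate the drug's effect. When the transporter's return step is slowest, abundant serotonin leaves much of it facing inward, and a drug favoring that state can gain roughly threefold in potency. I cannot count on KM to warn me, because its confidence interval can span severalfold when so little uptake remains.

First, and above all, I will run complete inhibition curves together at 0.03, 0.6 and 3 µM serotonin. I will confirm linear uptake at each level and copy the preincubation used for the saturation curves.

Second, I will divide the IC50 at the lowest level by that at the highest and obtain a confidence interval. My landmarks are about 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive behavior, with mixed binding in between.

Third, I will fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]). The two constants describe apparent inhibition of resting and saturated transporters, and they let me calculate the number the team needs.

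Fourth, I will compare the old KM ratio with its predicted value, 1/3 + (2/3)Kiu/Kic. An interval containing both the prediction and 1 decides nothing. One that excludes the prediction sends me back to check equilibration and protocol differences.

Fifth, I will compare radioligand displacement from platelet membranes in sodium and potassium buffers. Weaker binding in potassium suggests outward preference, little change fits mixed behavior, and stronger binding suggests inward preference.

Sixth, I will plot reciprocal radioligand binding against drug concentration at several serotonin levels. Parallel lines would mean that drug and serotonin exclude each other, which is possible even with uncompetitive uptake kinetics.

The expected shift rests on sparse evidence, and platelet ion gradients or a different slow step could alter it. Until I have the new curves, my report will read "apparently noncompetitive, and possibly severalfold more potent at high serotonin."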